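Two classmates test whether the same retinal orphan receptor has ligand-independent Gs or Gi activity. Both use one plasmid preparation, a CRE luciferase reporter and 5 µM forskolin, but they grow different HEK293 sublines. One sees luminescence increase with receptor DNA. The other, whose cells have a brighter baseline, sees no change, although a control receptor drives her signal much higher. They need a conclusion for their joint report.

**1. Can both observations be right?**

Yes. If the receptor activates Gs and Gi, stimulation may win in cells with low cyclase activity and be offset in cells with more. The bright control argues against reporter saturation but says nothing about cancellation. How often this occurs is unknown, so they must test the explanation.

**2. What should replace their single assay condition?**

Each should measure a forskolin curve and titrate receptor at zero, intermediate and high stimulation, beginning with 0, 5 and 50 µM. Fold response is receptor luminescence over empty-vector luminescence for the same subline, total DNA and treatment. Moving from above one to below one as forskolin increases suggests dual coupling.

**3. What would justify naming both pathways?**

Each should become visible when the other is disabled. At intermediate forskolin, pertussis toxin should turn the flat series into a rising one. Gαs/olf knockout should abolish stimulation seen in parental cells and uncover suppression, given an adequate forskolin window. Reference Gs and Gi receptors must validate these treatments. A lower acceptor/donor ratio with each G-protein dissociation BRET sensor would confirm coupling in these cells, though not in the retina.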